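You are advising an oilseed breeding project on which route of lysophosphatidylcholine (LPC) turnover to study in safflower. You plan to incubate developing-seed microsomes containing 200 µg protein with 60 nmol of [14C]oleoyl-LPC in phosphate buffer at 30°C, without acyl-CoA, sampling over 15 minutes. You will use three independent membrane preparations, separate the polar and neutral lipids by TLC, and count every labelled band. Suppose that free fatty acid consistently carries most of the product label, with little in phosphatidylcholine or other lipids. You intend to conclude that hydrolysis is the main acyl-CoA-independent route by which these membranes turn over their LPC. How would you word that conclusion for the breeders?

Let's compare what we add with what the membranes contain. Microsomes with 200 µg protein might carry 100 to 200 nmol of phospholipid, of which LPC is ordinarily a few percent at most. Our 60 nmol is therefore probably ten or more times the native pool. Since oleoyl-LPC partitions strongly into membranes, it could make up a quarter or more of their phospholipid, enough to act as a detergent.

That matters because the competing routes need not scale together. A high-affinity, low-capacity transacylase could handle most native LPC yet saturate in our assay, leaving a high-capacity lysophospholipase to consume the excess. Disrupting the bilayer could also inhibit one enzyme and expose another. Admittedly, abundant LPC might favour transfer between two LPC molecules, which would make dominant hydrolysis more persuasive, but that holds only while the transferase is unsaturated and intact. We cannot tell which way the balance moves from one loading.

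Could the fatty acid instead come from labelled phosphatidylcholine that is made and then broken down? New molecules would be diluted into tens of nanomoles of unlabelled phosphatidylcholine, so label should accumulate there over fifteen minutes, and we would see it. Transfer between two LPC molecules puts both labelled chains into the product, so we are not undercounting that route either. Counting every band covers other lipid products, and three preparations establish reproducibility, but all three share the same overload.

We should write: "Without acyl-CoA, safflower seed microsomes mainly hydrolysed a large dose of added oleoyl-LPC (300 nmol per mg protein). This probably far exceeds their natural LPC content and may change which route dominates, so the main route for their own LPC remains undetermined, and this result alone does not justify prioritising hydrolysis in breeding." We can be confident of that limit, without knowing whether the ranking actually changes.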